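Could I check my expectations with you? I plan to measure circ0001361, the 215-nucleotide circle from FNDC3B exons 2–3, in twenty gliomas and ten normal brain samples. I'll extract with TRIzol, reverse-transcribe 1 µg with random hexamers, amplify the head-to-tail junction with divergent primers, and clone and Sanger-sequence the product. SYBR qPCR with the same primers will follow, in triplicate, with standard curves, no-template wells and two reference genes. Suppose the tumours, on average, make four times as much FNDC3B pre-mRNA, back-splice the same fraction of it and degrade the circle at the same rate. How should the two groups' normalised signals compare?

At steady state, the amount of circle equals its rate of production divided by its rate of loss. Four times the pre-mRNA, back-spliced in the same proportion, gives four times the production. The question is whether anything else differs between the groups.

Reverse transcriptase can travel repeatedly around a 215-nucleotide circle, making several junction copies from one molecule. Standard curves will not correct this, so absolute copy numbers could be inflated. However, both groups contain the same circle and receive the same enzyme, primers and RNA input, so the factor should cancel in their ratio.

Cell division does not cancel, because it dilutes a stable circle in tumours while normal brain barely divides. To halve the expected difference, the tumour cells would have to double about as quickly as the circle decays by half. Taking a rough half-life of one or two days and an average doubling time of ten days to several weeks in patient tissue, the fourfold difference would fall only to about 3.3 to 3.9. Dilution would matter more in rapidly growing cultures or if this circle were exceptionally long-lived.

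A tumour duplication of exons 2–3 could also produce a head-to-tail junction in linear RNA, which Sanger sequencing would not distinguish from back-splicing. To shift the group result, that particular rearrangement would have to be recurrent or very highly expressed, and nothing here suggests either. Contaminating DNA is an even less likely source, since genomic breakpoints would usually lie within introns and would not give the short, exactly spliced product.

The gliomas should therefore show roughly four times the normalised signal of normal brain, perhaps slightly less. With stable reference genes and near-perfect amplification efficiency, that corresponds to a ΔCt about two cycles lower in the tumours.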